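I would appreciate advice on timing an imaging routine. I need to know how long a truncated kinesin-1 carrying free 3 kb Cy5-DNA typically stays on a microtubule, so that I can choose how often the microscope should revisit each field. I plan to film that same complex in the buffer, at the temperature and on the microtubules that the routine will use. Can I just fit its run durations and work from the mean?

Yes. Bare motors would need measuring alongside if you wanted to infer the motor's own duration or quantify an effect of force. Trailing DNA of that size can make a truncated kinesin-1 run in the region of 50% longer, so the two cannot be assumed equal.

You, however, are measuring the very complex you will use, under its working conditions. Any lengthening belongs in your answer. Fit the durations, accounting for your minimum detectable run, bleaching and runs cut short by track ends. Then set the revisit interval comfortably below that mean.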